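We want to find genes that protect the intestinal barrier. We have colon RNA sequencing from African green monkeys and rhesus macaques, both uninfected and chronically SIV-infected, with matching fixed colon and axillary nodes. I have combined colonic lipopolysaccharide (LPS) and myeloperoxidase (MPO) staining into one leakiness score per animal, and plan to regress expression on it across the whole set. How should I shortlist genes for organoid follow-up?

Rebuild the score first, or your shortlist may mostly reflect species. Healthy green monkeys can stain as heavily as some infected rhesus despite an intact barrier, so your score would call them leaky. For each marker, subtract the uninfected mean of that animal's own species. Then measure 100 × damaged length / total epithelial length on claudin-3 sections, and stain the axillary nodes for LPS. Regress expression on these measures with species as a covariate. Favor genes whose expression falls as staining rises above baseline, breaks lengthen and LPS reaches the nodes.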